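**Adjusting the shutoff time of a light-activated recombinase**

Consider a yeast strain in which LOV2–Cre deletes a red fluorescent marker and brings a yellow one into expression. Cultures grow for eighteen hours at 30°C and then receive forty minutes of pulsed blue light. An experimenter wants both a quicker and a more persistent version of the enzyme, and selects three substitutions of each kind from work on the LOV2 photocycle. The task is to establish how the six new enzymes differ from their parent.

Begin by expecting higher background. Substitutions that alter recovery frequently spoil the switch, and eighteen hours of irreversible leak can outweigh forty minutes of light. The evidence is modest and laboratories differ, so verify this with lit and unlit cultures of every variant and the parent, matched in age and temperature.

Measure the conversion ceiling. State the dark fraction alongside induction, (light − dark)/(ceiling − dark), and set aside leaky or inert variants.

Expose the others to 10- and 60-second periods with 10–50% light. Quick reversion, unlike weak catalysis, costs little when gaps are brief.

To quantify it, let the active fraction obey dp/dt = kon(1 − p) − koff·p, where kon scales with intensity and is around 1/s in bright light. At saturated sites, R is R0 times the binomial probability that at least x of four subunits are active. Fit each variant's koff and R0 through induction = 1 − exp(−∫R dt), which assumes no leak.

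Try several values of x, confirm that the parent deactivates within tens of seconds, and report mutant-to-parent ratios. These may be much closer to one than isolated LOV2 would suggest.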